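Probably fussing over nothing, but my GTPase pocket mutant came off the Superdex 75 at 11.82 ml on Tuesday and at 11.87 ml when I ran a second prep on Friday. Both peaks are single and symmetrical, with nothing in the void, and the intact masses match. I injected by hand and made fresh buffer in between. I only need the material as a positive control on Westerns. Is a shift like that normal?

Yes, that's completely normal. Assuming the usual 24 ml Superdex 75 10/300, a difference of 0.05 ml is about a drop of buffer and only 0.4% of your elution volume. Manual injection, a slightly different sample volume or a fresh batch of buffer can each move a peak that far. A change from monomer to dimer would typically shift it by well over a millilitre on that column.

With single symmetrical peaks, an empty void and matching intact masses, you have two equivalent preps and more quality control than a Western standard needs. The protein will be denatured in SDS anyway, so use either prep without rerunning anything.

For the first blot, try about 1, 5 and 20 ng, since purified protein easily overwhelms the signal from neighbouring lysate lanes, and leave an empty lane beside it if you can. Freeze small aliquots already diluted in sample buffer, which limits losses to the tube walls, and you'll have a consistent control for a long time.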